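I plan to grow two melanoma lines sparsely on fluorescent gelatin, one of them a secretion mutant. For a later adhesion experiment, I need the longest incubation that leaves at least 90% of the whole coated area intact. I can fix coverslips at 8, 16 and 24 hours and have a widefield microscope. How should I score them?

**Best answer:** You have two possible sources feeding one signal, and adding sources can disguise a big shift in one. On gelatin, degradation away from cells, probably from protease in vesicles, can differ between lines much more than degradation beneath them. To compare those activities, you would count them separately, normalise distant spots to cell-free area and track movement.

Your mutant may well show that difference, but your criterion is the total area surviving. A hole uses up the same allowance wherever it lies and whatever made it.

So image randomly chosen fields, apply one threshold, and divide all dark area by field area. Choose the longest incubation at which both lines stay at or below 10%.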